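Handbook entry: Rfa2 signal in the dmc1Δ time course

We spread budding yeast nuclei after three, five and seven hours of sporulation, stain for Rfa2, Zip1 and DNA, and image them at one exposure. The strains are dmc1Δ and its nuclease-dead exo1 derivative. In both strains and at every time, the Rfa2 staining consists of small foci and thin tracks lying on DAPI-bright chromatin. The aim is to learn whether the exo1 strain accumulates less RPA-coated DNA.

Use total nuclear Rfa2 intensity for this set. That measure fails when spreads contain large RPA clumps in DAPI-poor areas, as often happens when Red1 is scarce, because such clumps form even without resection. Here all the staining sits on chromatin in both strains, so there is nothing to mask out.

1. Select Zip1-positive nuclei from coded slides. This keeps the comparison within prophase and stops expectations from guiding your choice.
2. Confirm that the Rfa2 channel is unsaturated, since clipped pixels understate bright tracks.
3. Draw one outline around each spread and sum the intensity inside it. One outline is enough because the signal is all chromosomal.
4. Subtract the outlined area multiplied by the nearby background per pixel, so that widely spread nuclei do not score higher merely for their size.
5. Compare strains at matching times across independent cultures, because meiotic timing varies between cultures.

Report the result as relative RPA signal per nucleus. It reflects both break number and tract length, so a claim about length itself needs a hotspot Southern blot, as usual.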